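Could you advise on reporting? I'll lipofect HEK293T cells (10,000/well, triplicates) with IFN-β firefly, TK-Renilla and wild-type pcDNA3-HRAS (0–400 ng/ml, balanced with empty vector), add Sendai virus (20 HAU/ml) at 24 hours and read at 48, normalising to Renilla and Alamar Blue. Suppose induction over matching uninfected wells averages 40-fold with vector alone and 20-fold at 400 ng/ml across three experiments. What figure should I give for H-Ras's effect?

The arithmetic gives me 20/40, or 0.5, so I want to know whether anything besides H-Ras could produce that halving. My first thought is competition for expression machinery. Assuming roughly 100 µl per well, the top dose is about 40 ng of plasmid, an ordinary amount beside the roughly 100 ng commonly transfected in this format. Empty pcDNA3 keeps both total DNA and CMV promoter load constant, leaving only the extra cost of making a small, 21 kDa protein.

Even if that cost were appreciable, would it survive the calculation? If it lowered firefly output by 30%, it would do so in both infected and matching uninfected wells, leaving induction at 40-fold. A steady effect of Ras on TK-Renilla or Alamar Blue cancels in the same way. To explain your result, competition would have to hit the infected wells twice as hard, even after Renilla correction. I find that unlikely at this dose.

I also wonder about the denominator, since Ras can stimulate AP-1 and the IFN-β promoter contains an ATF-2/c-Jun site. Basal activity would have to double, with infected activity unchanged, to explain the whole effect. This is wild-type Ras, and the promoter depends heavily on cooperation with activated IRF3, so I would not assume that happened. Your existing uninfected readings will show it directly, and they belong beside the infected values.

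I would report that H-Ras overexpression at 400 ng/ml reduced Sendai-induced IFN-β reporter fold induction by about 50%, or twofold, from 40-fold to 20-fold. Calculate the H-Ras-to-vector ratio within each of the three experiments and give its mean and spread.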